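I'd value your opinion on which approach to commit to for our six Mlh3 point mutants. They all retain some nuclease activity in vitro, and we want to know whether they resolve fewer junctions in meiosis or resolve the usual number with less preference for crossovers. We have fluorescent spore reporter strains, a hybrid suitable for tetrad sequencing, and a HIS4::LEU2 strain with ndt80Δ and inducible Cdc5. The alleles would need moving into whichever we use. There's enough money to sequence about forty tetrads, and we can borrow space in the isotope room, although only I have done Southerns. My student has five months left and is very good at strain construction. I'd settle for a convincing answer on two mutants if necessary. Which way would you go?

I'd commit to HIS4::LEU2 with inducible Cdc5, for two mutants. It's the only option that measures junction loss and products together. Forty tetrads would be thinly spread, and sequencing can't tell you which enzyme made a product.

The catch is that other nucleases resolve junctions even in mlh3Δ, giving both crossovers and noncrossovers. A weak Mlh3 can therefore look like an unbiased one unless you remove those backups.

1. In the first six weeks, put all six alleles into the fluorescent reporters and score about 1,000 tetrads each against wild type and mlh3Δ. Choose two with clear crossover defects and normal protein levels, preferably distinguishable from the null.
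2. In parallel, have your student build the Southern strains with meiotically depleted Mms4 (pCLB2-MMS4) and yen1Δ, adding slx1Δ if the crosses allow. Include Rec104 anchor-away (REC104-FRB, RPL13A-FKBP12, fpr1Δ, tor1-1) to shut off new breaks, which otherwise keep supplying noncrossovers during the arrest.
3. By the end of month two, pilot MLH3 against mlh3Δ in that background, teaching your student the blots as you go. The gap between them tells you whether an intermediate phenotype will be measurable.
4. In months three and four, run three time courses per mutant alongside those controls. Add 1 µg/mL rapamycin at seven hours and 1 µM estradiol at eight, take psoralen-crosslinked samples hourly for five hours, and quantify joint molecules, crossovers and noncrossovers. Keep month five for repeats.

Persistent junctions with fewer crossovers and no extra noncrossovers would mean less resolution. Normal junction loss with noncrossovers replacing crossovers would support lost bias, although Sgs1-mediated dissolution could also contribute. Measure gains from the moment of induction, checking that products plateau in a rapamycin-only half of each culture. If the anchor-away crosses take too long, compare against an uninduced half, but that subtraction may exaggerate crossover bias if induction diverts young intermediates from becoming noncrossovers.

If the pilot can't separate the controls, fall back on reporter data for all six and spend the sequencing on one mutant, wild type and the null. That would give you genome-wide outcomes and conversion tracts, with a weaker claim about mechanism.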